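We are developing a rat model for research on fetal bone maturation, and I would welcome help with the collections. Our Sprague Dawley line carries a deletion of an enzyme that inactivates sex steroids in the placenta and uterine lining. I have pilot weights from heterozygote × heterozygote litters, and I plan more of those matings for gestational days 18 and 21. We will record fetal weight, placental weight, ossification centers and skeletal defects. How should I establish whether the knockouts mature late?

The most useful change is to add pregnancies in which both parents are wild type. Your enzyme controls hormone exposure in tissues that support the whole litter. A wild-type fetus with a carrier mother and mutant neighbors could therefore ossify late or be malformed too. If every sibling lags equally, a comparison within litters will show no delay.

1. Breed wild-type × wild-type pairs during the same weeks as the intercrosses, for both collection days. Take them from your own colony and match age and parity. Use the same short mating window, because ossification changes quickly near term.

2. Count dams as the replicates between crosses. For 80 percent power at a two-sided 5 percent level, start with roughly 16 × (s/d)² litters per cross per age. Here s is the pilot standard deviation of litter means and d is the smallest difference that matters.

3. Label four groups: knockouts, heterozygotes, their wild-type siblings, and fetuses of wild-type parents. Never merge the last two.

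4. Score coded skeletons and plot the findings against fetal weight. Deficits that disappear by day 21 suggest delay.

5. Analyze each day separately, including cross, genotype, sex and litter size, with a random effect for litter.

6. Calculate knockout minus wild-type sibling for the fetus's own genotype effect. Calculate wild-type sibling minus fetus of wild-type parents for the shared effect. Add them to answer your question about total delay.

7. Examine the confidence interval for the shared effect. If it is narrow and close to zero, siblings are adequate controls for that measurement. If the groups differ, review mating times and litter sizes and publish both baselines.

8. Trace any shared effect with reciprocal heterozygote × wild-type matings or embryo transfer before attributing it to the mother.

This advice rests on one mouse gene, Dio3, on one background. Step 7 will tell you how much it matters in your rats.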